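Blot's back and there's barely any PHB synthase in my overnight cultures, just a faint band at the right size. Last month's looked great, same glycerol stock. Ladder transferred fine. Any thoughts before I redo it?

I'd suspect the cultures first, especially their state at harvest. Overnights vary in how long they've sat in stationary phase, and expression can fall off with time, poor aeration or tired inducer. Restreak on fresh selective agar, grow three colonies, dilute 1:100 and induce as usual, if applicable, with fresh inducer. Sample during growth, a few hours later and overnight.

Before that, stain the membrane you have with Ponceau, bearing in mind that blocking adds background. A good ladder shows that transfer worked, but says nothing about loading or antibodies. Weak sample lanes point to loading or lysis, so load equal OD equivalents next time.

The next possibility is that you spun the synthase away. It binds PHB granules and can also form inclusion bodies, so a cleared lysate can look nearly empty even when expression is good. Heat whole cells directly in SDS sample buffer and run them beside the supernatant and pellet. If it's in the pellet, use whole-cell samples for comparisons, and lower the expression temperature if the cells aren't making polymer.

If the gene is on a plasmid, loss is also worth checking, particularly with ampicillin, which gets destroyed in dense cultures. Compare colony counts with and without antibiotic, and use fresh selection, with carbenicillin in place of ampicillin. If fresh colonies keep the marker but still don't express, sequence the plasmid and retransform from a verified prep.

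Finally, reused antibody or old substrate can give exactly this faint band. The most useful lane on your repeat is last month's sample, if you have any left. If that's faint too, replace the detection reagents, and if it's strong, the problem is in the cultures or prep. Once you get a good sample, freeze single-use aliquots as a positive control for future blots.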